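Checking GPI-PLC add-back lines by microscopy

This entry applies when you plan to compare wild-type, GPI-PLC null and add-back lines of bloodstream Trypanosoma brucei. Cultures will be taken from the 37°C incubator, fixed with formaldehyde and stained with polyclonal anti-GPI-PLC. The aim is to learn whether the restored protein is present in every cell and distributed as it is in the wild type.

A cell can contain GPI-PLC and still show no antibody staining if it was fixed directly at 37°C. Adding 0.1% Triton does not reverse this, so all three lines could look like nulls. The protein stains without detergent after the cold sequence below.

1. Bring the centrifuge to 4°C, and stand the buffer and 6% paraformaldehyde in ice before fetching cultures, so that nothing rewarms the cells. The buffer is PBS, pH 7.5, plus 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine.
2. Add five volumes of ice-cold buffer to each sample immediately. This chills the cells before they meet fixative.
3. Collect them at 11,000 g for 2 minutes at 4°C and take up the pellet in ice-cold buffer. Do not shortcut this, as spinning and resuspension might contribute to exposing the epitopes.
4. Add one volume of cold fixative, for 3% final, and keep at 0°C for 10 minutes. Tubes stay in the ice because bench experience suggests that in-between temperatures give weaker staining.
5. Wash twice to clear the fixative, and settle the cells on poly-lysine to hold them in place.
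6. Block with 5% BSA and 0.1 M methylamine for an hour to limit background. Follow with primary overnight and secondary for an hour, washing after each. All three incubations are at room temperature. To look for an internal pool as well, give a duplicate slide 0.1% Triton in the block and primary.
7. Image all lines at the same settings. Wild-type GPI-PLC is the positive control, and the null establishes specificity. VSG and tubulin cannot substitute, since both remain stainable after a fixation that loses GPI-PLC.

Score the add-back only from a cold-fixed batch in which the wild type stains and the null stays dark.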